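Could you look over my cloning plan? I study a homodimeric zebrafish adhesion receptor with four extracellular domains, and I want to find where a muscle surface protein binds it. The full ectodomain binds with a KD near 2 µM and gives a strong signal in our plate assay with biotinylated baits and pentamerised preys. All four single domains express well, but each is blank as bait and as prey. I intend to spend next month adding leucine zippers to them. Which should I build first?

Hold the cloning and run all four existing domains by surface plasmon resonance (SPR). A domain cut from a homodimer can fail in both plate orientations yet bind on a chip with roughly intact affinity. Pentamerisation need not restore the native dimer. Dense capture or the absence of washes might help, though neither explanation is established and the evidence comes from one receptor.

1. On a streptavidin chip, capture about 150 response units of biotinylated tag-only reference, plus molar equivalents of each domain and the full ectodomain.
2. Inject freshly gel-filtered, monomeric muscle protein from 0.2 to 20 µM at 20 µl/min.
3. Fit reference-subtracted plateaus to R = Rmax × C / (KD + C), where C is the injected concentration.
4. Retest negatives at higher density with a matched reference, and repeat with independent preparations.

Specific, saturable binding with a KD close to that of the full ectodomain locates the main site, although dimerisation may still matter. If all four remain negative, check folding and oligomeric state, then build adjacent pairs and your zipper fusions.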